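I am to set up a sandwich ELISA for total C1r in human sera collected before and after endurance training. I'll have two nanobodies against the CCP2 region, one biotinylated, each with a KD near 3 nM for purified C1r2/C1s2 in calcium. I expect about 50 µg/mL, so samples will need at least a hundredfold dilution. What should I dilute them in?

The affinity describes part of an assembly, whereas my samples will contain the whole thing. A molecule's neighbours can block a probe, and whatever they block goes uncounted. I remember that the receptor Siglec-1 clings to sugars on its own cell and thereby partly escapes a nanomolar antibody. Clip off the sugars and staining climbs, as though there were more receptor.

C1r's neighbours are C1s and C1q, in calcium-dependent C1, and C1q wasn't in the binding measurement. If I copy that buffer, I preserve the complex and risk spending the paired samples on readings near blank. Might C1 fall apart on dilution? An equilibrium calculation could say so, but in practice detection can fail at 1:100 even with no calcium added.

So tight CCP2 binders can miss serum C1r, probably because C1 buries their epitopes, and I need to release it myself. I'll use PBS, 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, without calcium, for the 1:100 step, later dilutions and standards. Detection needn't mean full recovery, so my pilot will check that EDTA lifts serum but not purified C1r, that extra EDTA adds nothing, and that dilution-corrected values agree.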